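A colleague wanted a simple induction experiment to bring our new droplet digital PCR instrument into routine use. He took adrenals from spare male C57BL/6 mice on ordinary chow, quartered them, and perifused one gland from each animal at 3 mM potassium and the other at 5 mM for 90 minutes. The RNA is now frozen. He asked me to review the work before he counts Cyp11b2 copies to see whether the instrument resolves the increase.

He should repeat the preparation with female mice. That potassium step roughly doubles Cyp11b2 mRNA in female fragments, whereas male fragments show no detectable induction. Counting droplets cannot recover an increase that never occurred, so he might blame a perfectly good instrument. He should also feed a potassium-deficient diet (below 0.02%) overnight, as the working protocol does, although its necessity is untested. Evidence for the male failure is thin. To check it, he can run identically fed males beside the females and calculate the stimulated-to-control ratios separately for each sex.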